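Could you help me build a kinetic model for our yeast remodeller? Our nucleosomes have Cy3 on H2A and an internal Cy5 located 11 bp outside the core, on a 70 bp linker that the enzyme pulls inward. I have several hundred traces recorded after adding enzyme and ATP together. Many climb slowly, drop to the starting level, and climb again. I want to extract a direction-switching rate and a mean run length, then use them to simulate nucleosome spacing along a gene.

Both parameters assume that each climb is motor-driven and each drop is a natural reversal. Test that before fitting. Your Cy5 must enter the wrapped core, where it may obstruct sliding and make the DNA slip back. Binding without ATP can also give about half the rise, with equally frequent resets. Your simulation could inherit either effect.

1. Start with a native-gel sliding assay. Run your exact construct beside unlabelled and exit-labelled versions, matching linkers and reaction conditions. Compare product positions and fraction shifted, calculated as product intensity divided by total nucleosome intensity.

2. Record nucleosomes alone, with enzyme, with enzyme and a non-hydrolysable analogue, and with enzyme and ATP. Within one octamer labelling class, exclude blinking and bleaching, then compare peak heights and reset frequencies. Credit hydrolysis only with the excess over the controls.

3. Examine the drops. Sudden, repeated returns to baseline favour slipping over travel past Cy3.

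4. If the label impairs sliding, derive neither parameter from these traces. Report inward DNA movement with possibly abortive, dye-induced resets. Until the controls exist, state both the label and binding caveats.

5. Measure productive steps for your model with an exit-side dye, which moves away from the core. Keep the 70 bp entry linker, since a very short one may support only binding-sized changes.

6. Change the dye or its attachment, and see whether gel sliding and resets change together. Simply moving it outward will not decide the matter, because obstruction and continued travel both predict a similar, later peak.

The obstruction evidence rests on one enzyme and one label position, a steric cause is unproven, and other labs' results are mixed, so let your own controls decide. If your construct slides normally and resets require ATP, real reversal remains reasonable, though you must distinguish it from passage beyond Cy3 before fitting a switching rate.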